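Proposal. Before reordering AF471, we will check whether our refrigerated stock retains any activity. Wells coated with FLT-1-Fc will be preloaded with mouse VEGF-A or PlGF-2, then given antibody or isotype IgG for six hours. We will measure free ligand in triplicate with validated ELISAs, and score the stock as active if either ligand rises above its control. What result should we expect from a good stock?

Review. This design judges a blocker by what it liberates, and such readouts can mislead because different partners of one protein may be liberated unequally. AF471 is a case in point. For unknown reasons, it can displace VEGF-A from immobilized FLT-1 while PlGF-2 remains attached at an overlapping site. Anyone using unchanged PlGF-2 to argue that a tissue held none would first have to demonstrate displacement from preformed complexes.

That mistake, though, depends on drawing a conclusion from the unresponsive ligand. You ask only whether the stock is active, and a rise in either is sufficient. Expect a good stock to increase free VEGF-A, probably with little change in PlGF-2. It passes whether or not PlGF-2 moves, so run the check as proposed.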